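To find out whether the enzyme CaMKII forms clusters, biochemists spin it in a centrifuge and look for a pellet. A moderate spin collects clusters of its alpha form. Those of the beta form, probably smaller or looser, mostly stay suspended, so beta seems unable to cluster until it is spun much harder.

Microbiologists meet something similar when they test bacterial CRISPR defences against phage. An intact system protects spectacularly, while a weakened one may show nothing, probably because repeated rounds of infection mask partial protection. Yet it can still reject incoming plasmids. In both fields, a test suited to the best performer turns "less" into "none".

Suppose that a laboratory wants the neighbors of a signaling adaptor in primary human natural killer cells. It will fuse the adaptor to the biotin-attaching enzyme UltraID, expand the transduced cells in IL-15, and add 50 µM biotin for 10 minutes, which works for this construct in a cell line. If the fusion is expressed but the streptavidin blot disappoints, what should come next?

Once again, one responder has set the terms for another. The cell line corresponds to alpha or the intact defence, and the brief pulse to the moderate spin or the phage test. Slow labeling could be taken for a broken fusion. Unlike the CRISPR case, this needs no new assay yet, because the input can simply be raised.

In expanded primary human T cells, the standard pulse can fail, and detectable labeling can take up to 500 µM biotin and hours. Competition for the vitamin is one untested explanation. For natural killer cells this is only a suspicion, which a pilot should settle. Keep normal biotin-containing medium, and compare 50 and 500 µM at 2 and 16 hours, taking 500 µM for 16 hours as the provisional choice. Include no-added-biotin and GFP-UltraID controls, check viability, and adopt the lowest dose and shortest time that give a clear, bait-specific pattern.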